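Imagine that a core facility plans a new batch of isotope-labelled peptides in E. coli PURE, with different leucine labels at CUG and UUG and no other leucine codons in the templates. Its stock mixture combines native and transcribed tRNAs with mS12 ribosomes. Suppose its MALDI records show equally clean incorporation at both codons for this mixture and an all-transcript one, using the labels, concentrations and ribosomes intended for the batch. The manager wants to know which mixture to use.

Question 1. When does a mixture of native and transcribed leucine tRNAs deserve concern?

It deserves concern when competing tRNAs carry different residues and its fidelity is simply assumed. In E. coli PURE, transcribing only Leu(UAG) and Leu(UAA) separates the full group of leucine codons less well than transcribing all five, even on mS12 ribosomes. A new design should consequently begin with five precharged transcripts at 5 µM each on those ribosomes.

Question 2. Which detail settles the facility's choice?

Its records cover every leucine codon the batch will use, under the very conditions planned, and show no advantage for the all-transcript set. A particular hybrid can be clean, and a direct measurement is how that is established. Sharing at CUA, for example, cannot affect templates that contain no CUA.

Question 3. What should the manager do?

Nothing here calls for reformulation. The manager should charge the tRNAs as usual, hold the concentrations and ribosomes at their recorded settings, and make the batch with the stock mixture.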